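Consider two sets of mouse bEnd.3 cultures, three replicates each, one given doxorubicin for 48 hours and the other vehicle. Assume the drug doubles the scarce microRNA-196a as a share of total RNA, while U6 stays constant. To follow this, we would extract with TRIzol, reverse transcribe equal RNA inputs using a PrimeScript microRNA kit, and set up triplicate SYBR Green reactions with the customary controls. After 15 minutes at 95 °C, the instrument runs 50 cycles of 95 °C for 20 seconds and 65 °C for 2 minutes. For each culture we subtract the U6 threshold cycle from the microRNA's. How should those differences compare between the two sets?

We begin with what a threshold cycle measures. With efficient amplification, the product doubles each cycle, so twice as much starting template reaches the threshold one cycle sooner. Because we reverse transcribe equal amounts of RNA, the treated samples supply twice as much microRNA-196a cDNA and the same amount of U6 cDNA. Subtracting the U6 value also removes small differences in loading. The two assays need not have identical reverse transcription yields, since a constant offset cancels when we compare the sets.

We might wonder about running 50 cycles with SYBR Green, which reports any double-stranded DNA, including primer dimers. To distort our comparison, such products would have to contribute appreciable fluorescence by the time the real product crosses the threshold. The total number of cycles has no bearing on that. If a well crosses at, say, cycle 30, its value is already fixed, whatever accumulates over the next twenty. Annealing at 65 °C also discourages mispriming, and the customary no-template controls and melt curves would reveal a competing product. A scarce target can be expected to appear late, but nothing here suggests that it is down at the assay's background, so the long programme gives us no reason to change the prediction.

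We therefore average the triplicate wells, calculate one difference for each culture, and compare the three treated values with the three vehicle values. If vehicle cultures gave an illustrative 30 for the microRNA and 18 for U6, a difference of 12, treated cultures would give about 29 and 18, a difference of 11. Slightly imperfect efficiency barely matters: at 90%, a doubling shifts the threshold by about 1.08 cycles.

Allowing for ordinary scatter between cultures, the differences should be about one cycle smaller with doxorubicin, giving a ΔΔCt of about −1 and a twofold increase in relative expression.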